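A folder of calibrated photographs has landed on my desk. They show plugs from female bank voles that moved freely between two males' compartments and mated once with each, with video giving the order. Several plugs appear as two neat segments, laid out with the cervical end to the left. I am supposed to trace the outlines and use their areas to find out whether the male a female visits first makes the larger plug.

Above all, I must leave both males' plug sizes missing for the segmented specimens, and report how many that removes. Neat edges do not establish ownership. In this species the cervical segment can combine both males' secretions, while the rear one is only part of the later male's deposit. Tracing them as one per male could manufacture a first-male advantage.

I will save the areas by position, with totals, then request photographs from single matings after at least a week's rest. Seminal vesicle mass would also do, once validated against our single-male plugs.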